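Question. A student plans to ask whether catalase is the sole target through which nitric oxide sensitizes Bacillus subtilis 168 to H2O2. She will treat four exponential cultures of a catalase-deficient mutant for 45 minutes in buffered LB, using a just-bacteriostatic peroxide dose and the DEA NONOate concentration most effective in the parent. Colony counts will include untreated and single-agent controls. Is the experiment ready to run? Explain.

Model answer. The design removes a target while keeping a concentration selected in its presence. Survival reports only the sum of an agent's actions, and each can have its own dose response. A secondary harmful action may level off early and be offset by a protective one at higher doses, which goes unnoticed while the main target dominates.

NO behaves this way in E. coli. Roughly 0.03 mM donor blocks respiration and so promotes iron-dependent damage, whereas nearly full catalase inhibition takes 0.6 mM. That larger dose also protects, possibly by sequestering iron, and produces little or no sensitization in a catalase mutant. Whether B. subtilis shares this behaviour needs checking, but if so, the student would wrongly declare catalase the sole target.

She should therefore titrate both agents in the mutant, since the parent's best NO dose could mask a second pathway. She should find the lowest donor concentration that stops oxygen consumption, and test from there to about fivefold higher, alongside zero and the parental dose. These should be crossed with peroxide at zero and at levels around the bacteriostatic one. The E. coli starting pair, 0.06 mM donor with 0.5 mM H2O2, is only a guide. A masked pathway should appear at low donor doses, as combined survival below the product of the single-agent surviving fractions.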